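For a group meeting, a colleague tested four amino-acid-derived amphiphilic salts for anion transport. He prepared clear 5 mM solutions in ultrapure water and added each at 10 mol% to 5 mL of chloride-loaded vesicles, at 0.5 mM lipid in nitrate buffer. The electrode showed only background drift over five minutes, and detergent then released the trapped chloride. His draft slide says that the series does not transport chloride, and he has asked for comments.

The slide claims more than the experiment supports. Detergent lysis shows that the vesicles held chloride, but the compounds have only been tried from plain water. A self-associating amphiphile can give a flat electrode trace by that route and measurable efflux from DMSO. All four need a DMSO retest before he calls them inactive.

He should dissolve each in neat DMSO at 5 mM and add it straight to the stirring suspension, without prediluting it. The aliquot equals the dose as a fraction of lipid, multiplied by lipid concentration and suspension volume, divided by stock concentration. At 10 mol%, this is 0.10 × 0.5 mM × 5 mL / 5 mM, which comes to 50 µL, or roughly 1% DMSO.

Next he should go higher, since weak transporters of this type may reach half-release only above 15 mol%. Stock concentration can influence aggregation, so he should hold it fixed and use 100 µL for 20 mol% and 150 µL for 30 mol%. Each volume needs its own DMSO blank, and leakage in those blanks sets the ceiling. For any active salt, a Hill fit of corrected efflux at 270 seconds gives the dose for 50% release.

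If any sample is a mixture, including a racemate, DMSO may not keep it dispersed. Large aggregates will show up as a shortfall in quantitative proton NMR signal against an internal standard at the stock concentration.

The retest may still be negative. Support for this default is narrow, laboratories' findings vary, and mostly aqueous stocks can match DMSO in pH-gradient assays, a discrepancy that remains unexplained. He should therefore run representative salts from DMSO, water and 95:5 water/ethanol at one dose on one vesicle batch, and compare the blank-subtracted electrode traces. The revised slide should state the solvent and stock concentration behind each result.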